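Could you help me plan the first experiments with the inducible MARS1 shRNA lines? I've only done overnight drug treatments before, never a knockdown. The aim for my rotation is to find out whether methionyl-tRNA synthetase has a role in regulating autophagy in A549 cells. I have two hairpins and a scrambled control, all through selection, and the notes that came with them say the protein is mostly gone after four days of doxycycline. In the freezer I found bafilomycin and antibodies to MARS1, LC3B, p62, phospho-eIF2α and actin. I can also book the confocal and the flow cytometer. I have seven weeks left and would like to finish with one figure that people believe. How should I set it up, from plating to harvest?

I'd build the figure around an LC3B flux western: all three lines, with and without doxycycline, each with and without bafilomycin. That is twelve samples on one gel. Bafilomycin matters because more LC3-II alone can mean either increased autophagy or blocked degradation.

Spend the first two weeks on a pilot. Freeze spare vials, use tetracycline-free serum, and try 0.1, 0.5 and 1 µg/mL doxycycline, blotting MARS1 on days 3, 4 and 5. Choose the lowest dose and earliest day with good knockdown. Unlike an overnight treatment, this gives cells time to overgrow, so test seeding densities too. Check that two hours in EBSS, with and without bafilomycin, gives a detectable rise in flux.

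Also measure protein synthesis in each line on your chosen day, since reduced translation can itself alter LC3B, p62 and flux. Label with [³⁵S]methionine/cysteine for two hours in complete medium and count acid-precipitable label per cell, subtracting a cycloheximide background (100 µM, added 30 minutes earlier).

For the main experiment, plate roughly 30,000 to 50,000 cells per well in six-well plates and induce the next day. Replace medium and doxycycline on days 2 and 3, since spent medium triggers autophagy. Aim for 70% confluence at harvest, seeding more knockdown cells if they lag. On day 4, add 100 nM bafilomycin or DMSO for two to four hours, wash with cold PBS, and lyse in RIPA with protease and phosphatase inhibitors.

Run 15 to 20 µg on a 15% gel and transfer to 0.2 µm PVDF for LC3B, avoiding repeated thawing. Use a 10% gel for MARS1, p62 and phospho-eIF2α, with actin on both. Calculate flux as LC3-II/actin with bafilomycin minus that without. Run three independent inductions in weeks 3 to 5, leaving two weeks for repeats or confocal LC3 puncta. Skip the cytometer.

Show one blot and all replicate values, looking for a doxycycline-dependent change with both hairpins but not scrambled. Losing a synthetase can mimic amino acid starvation, so rising phospho-eIF2α would suggest a general stress response, which can also raise p62 transcription. Flat phospho-eIF2α cannot exclude a severe translation defect, as it reports only one route to inhibition. If synthesis falls, titrate cycloheximide in scrambled cells to match that deficit for the same duration, replacing drug and medium daily. A similar flux change means reduced translation could explain your result. Order total eIF2α antibody now, plus halofuginone to ask whether inhibiting another synthetase does the same thing at a similar synthesis deficit.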